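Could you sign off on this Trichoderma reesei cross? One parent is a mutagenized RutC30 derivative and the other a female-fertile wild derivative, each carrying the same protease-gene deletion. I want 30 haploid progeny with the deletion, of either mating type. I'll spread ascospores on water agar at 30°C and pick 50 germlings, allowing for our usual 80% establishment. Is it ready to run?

Stray parental conidia needn't worry you, since they barely develop on water agar.

A mutagenized parent does raise another question, because an allele can become scarce if its carriers die before they are counted. With RutC30 and its usual wild-derived partner, only about a quarter of viable progeny are MAT1-2, probably through spore death, so batches for that trait must be sized from the measured frequency.

Such a distortion needs two alternatives at the locus, however, and your parents both carry the deletion. Whichever spores survive will have inherited it, and you don't mind their mating type. Go ahead as written: pick your 50 germlings, expect about 40 established strains, and keep any 30.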